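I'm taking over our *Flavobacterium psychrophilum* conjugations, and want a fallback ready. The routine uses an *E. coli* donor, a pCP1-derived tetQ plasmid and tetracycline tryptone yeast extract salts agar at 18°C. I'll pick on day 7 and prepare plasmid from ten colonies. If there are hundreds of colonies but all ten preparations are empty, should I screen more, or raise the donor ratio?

Either move trusts the selection to enrich for what I want. When a filter passes many negatives, successes get buried, and improvements upstream barely change the total.

My negatives would be ordinary recipients, and I could lose weeks tuning a mating by counting them. Ten empty preparations would only put the true fraction below roughly 30%, so I wouldn't even know that transfer had failed.

This species can form hundreds of colonies on those tetracycline plates by days 6–7 after mating with a plasmid-free donor. That remains unexplained, but it makes the selection the first thing to fix. I'll exchange the tetQ coding sequence for aac(6′)-aph(2″) and plate on 10 µg/mL gentamicin. I expect transconjugants in 3–4 days and nothing from a matched plasmid-free mating. Once restreaked colonies yield plasmid and that control is blank, I can start varying the ratio.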